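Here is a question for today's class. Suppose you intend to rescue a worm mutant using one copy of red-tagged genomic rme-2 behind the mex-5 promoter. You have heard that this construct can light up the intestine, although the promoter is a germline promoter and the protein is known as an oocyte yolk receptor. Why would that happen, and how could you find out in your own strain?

Put your transgenic worms beside untagged worms of the same age before you try to explain anything. Gut granules fluoresce naturally, so you must establish that there is something extra. Image whole animals with identical settings, in red and one other channel, and look at gut cells far from the gonad. If brightness and pattern match, call it autofluorescence. If there is a clear excess only in red, the tag is there.

Now, why? The cause has not been established. Remember that you inserted much more than a promoter. Introns can contain enhancers, GATA factors drive intestinal genes, and the native rme-2 introns contain putative GATA sites. So one possibility is that those sites turn the construct on in the gut. The promoter fragment could be responsible instead, and so could the insertion site. Finding a motif doesn't choose among these, and finding none wouldn't excuse you from looking at the intestine.

Notice also that a picture shows where a protein is, while it may have been made somewhere else. To address that, look for transgene RNA in intestinal cells. And don't conclude from a transgene that the worm's own RME-2 is in the gut.

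The first rebuild to try is cDNA with synthetic introns. Keep the promoter, tag and locus the same, and image as before. If the gut signal disappears and the germline is just as bright, you have implicated the native introns, though not the GATA sites in particular. If everything dims, you may simply have a weaker transgene. If the gut stays bright, move on to the promoter, other retained sequence, the insertion site or protein arriving from the germline.

Then return to the mutant. The original construct rescues, which shows that the fusion works. Assign the rescue to the germline once it holds in a strain without the gut signal.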